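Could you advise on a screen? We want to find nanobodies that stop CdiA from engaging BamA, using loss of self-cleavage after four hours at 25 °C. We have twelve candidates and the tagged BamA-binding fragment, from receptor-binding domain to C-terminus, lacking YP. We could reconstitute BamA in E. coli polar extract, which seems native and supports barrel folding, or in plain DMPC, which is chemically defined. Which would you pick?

Look at what the recommendation for the extract rests on: success with another function of your target. When one molecule serves two processes, an environment that permits the first may shut down the second. In a screen for inhibition that is especially costly, because the uninhibited reaction already looks blocked.

Your nanobodies are meant to interrupt docking, after which CdiA probably inserts without help from BamA's gate. Folding results say little about that route, and in extract the fragment gives no detectable cleavage. Blockers and duds would look identical. Nor is the extract especially native, since it lacks the outer membrane's lipopolysaccharide.

Take DMPC. Lipids good for BamA-catalysed folding need not let CdiA use BamA, and cleavage is so far confined to saturated phosphatidylcholines with 10 to 14 carbons per chain, improving with length. You might fear that so thin a bilayer would admit CdiA without any receptor, but the background is only about a tenth, compared with over 70% when BamA is present.

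Reconstitute at roughly 600 lipids per protein, preincubate 2.5 µM BamA with excess nanobody, and add 1 µM CdiA freshly diluted from urea. Score each candidate between an untreated reaction and empty liposomes. A complete blocker should bring cleavage down near the empty-liposome level.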